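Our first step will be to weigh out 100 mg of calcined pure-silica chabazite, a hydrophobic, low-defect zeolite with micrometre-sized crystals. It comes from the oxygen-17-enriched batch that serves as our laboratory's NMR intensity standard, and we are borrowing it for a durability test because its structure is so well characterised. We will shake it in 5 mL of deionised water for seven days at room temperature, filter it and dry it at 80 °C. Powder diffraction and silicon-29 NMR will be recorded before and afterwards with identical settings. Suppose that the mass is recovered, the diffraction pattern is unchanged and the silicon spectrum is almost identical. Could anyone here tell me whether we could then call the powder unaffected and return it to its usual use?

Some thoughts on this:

The powder's usual job depends on how much oxygen-17 it contains, and none of the proposed checks measures that well. Diffraction reports atomic positions, silicon-29 NMR reports local bonding, and replacing oxygen-17 with oxygen-16 would change the mass by less than about 3% even at complete enrichment and complete exchange.

Dissolution is a small concern. Even at the solubility of amorphous silica, roughly 0.1 milligram per millilitre, the water would take up only 0.5 milligram. Retained moisture could bias a later weighing, but a hydrophobic solid dried at 80 °C should hold little, and recovery of the original mass would support that.

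Isotope exchange is harder to dismiss. A hydrophobic framework still admits some water, and a low-defect crystal still has some silanol groups. Water can open a silicon-oxygen-silicon bridge, which can then close around a different oxygen atom, leaving the structure exactly as it was. Zeolite frameworks can exchange oxygen with liquid water at room temperature, although a pure-silica one should be slower than an aluminous one. The outer surface of micrometre crystals holds well under 1% of the oxygen, but the pores put nearly every bridge beside a possible route for water, and each reactive site can act repeatedly over seven days.

The quantities make any such exchange effectively one-way. The 100 milligrams of silica contain about 3.3 millimoles of oxygen, while the water contains about 280 millimoles, with only 0.04% oxygen-17. Complete equilibration would leave little more than 1% of the original excess label. Even a tenth of that exchange would make measurements calibrated against the powder read about 11% high.

Those results would therefore show that the structure survived, but would not justify returning the powder to use as a standard. The blind spot is certain, while the extent of label loss is not. Keep the treated portion separate from the stock, and reinstate it only if quantitative oxygen-17 NMR shows the same signal per dry mass as untreated material.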